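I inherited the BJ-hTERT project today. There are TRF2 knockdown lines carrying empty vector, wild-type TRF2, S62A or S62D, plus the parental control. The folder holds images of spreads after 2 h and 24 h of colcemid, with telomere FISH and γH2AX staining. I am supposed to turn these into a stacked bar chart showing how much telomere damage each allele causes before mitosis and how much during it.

The easy chart would put the 2 h count at the bottom and the further gain on top. But what entitles me to label the bottom "interphase"? Only the four hours or so that arrested cells normally need to deprotect their telomeres. Changing Ser62 alone seems able to cut that time, so my bottom segment could contain mitotic damage.

I need to thaw all five lines and fix them untreated. I will score 45 interphase nuclei per line in three biological replicates. The vector line must show damage that wild-type TRF2 suppresses before I trust any clean mutant.

For each replicate, I will take mutant minus wild-type rescue means within each of the three assays. These get separate panels, as nuclear and spread counts are not interchangeable.

Raised nuclear counts would make inheritance plausible. Clean nuclei beside raised 2 h counts would point to faster mitotic deprotection, although unstaged nuclei might miss a fleeting late-G2 problem. An allele raised only at 24 h could keep the usual split. Until then, I am leaving the early foci unlabeled.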